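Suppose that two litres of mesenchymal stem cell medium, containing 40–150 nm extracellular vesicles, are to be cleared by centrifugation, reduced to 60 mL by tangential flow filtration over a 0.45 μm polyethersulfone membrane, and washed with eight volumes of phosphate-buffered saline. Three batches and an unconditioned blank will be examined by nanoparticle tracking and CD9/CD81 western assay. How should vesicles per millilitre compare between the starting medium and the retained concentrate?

Reducing 2,000 mL to 60 mL would raise the vesicle concentration about 33-fold if the membrane retained everything. However, a 0.45 μm membrane has nominal pores of 450 nm, three to eleven times the diameter of these vesicles. It is a clarification membrane, through which such vesicles normally pass along with soluble protein. Tangential flow limits deposition on the surface but does not make the pores smaller.

The wash compounds this loss. If S is the ratio of vesicle concentration in the filtrate to that in the retentate, the volume reduction changes concentration by 33 raised to the power (1 − S), and eight volumes of constant-volume washing multiply it by exp(−8S). With free passage, there is no initial enrichment and washing leaves about 0.03% of the starting concentration. Even with half passage, roughly sixfold enrichment is followed by a 55-fold loss, leaving about a tenth. Merely breaking even requires S to be about 0.3 or lower.

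Fouling or aggregation could provide some retention, but it would have to hold back about 70% of the vesicles throughout the run just to reach that point. This is unlikely for clarified medium on such an open membrane. Vesicles adsorbed to the polyethersulfone or trapped in a deposit would also be missing from the recovered liquid. Residual aggregates and particles from the buffer or tubing may still register in nanoparticle tracking, so counts could fall less than the true vesicle concentration, with the blank revealing part of that background.

The retained fraction should therefore contain fewer vesicles per millilitre than the starting medium, probably far fewer, with weak or absent CD9/CD81 at equal loaded volumes. Most vesicles will be in the filtrate and washes. These should be kept and concentrated over an ultrafiltration membrane of roughly 100–300 kDa, with the 0.45 μm membrane used only for clarification.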